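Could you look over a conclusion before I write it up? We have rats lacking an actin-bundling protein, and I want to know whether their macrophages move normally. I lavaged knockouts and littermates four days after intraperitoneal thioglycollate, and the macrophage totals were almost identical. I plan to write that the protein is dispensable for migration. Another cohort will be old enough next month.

Hold that sentence. Day-4 totals reflect arrivals and departures, so cells that are slow in both directions could reach normal numbers. That explanation is unproven, but your next cohort can reveal a hidden defect.

First pilot lipopolysaccharide (LPS) in wild-type rats. The mouse dose, 1.25 µg in 250 µL, may not transfer, and you need a clear fall in recovered macrophages.

On day 4, randomize each genotype to intraperitoneal LPS or PBS. Lavage four hours later and count live macrophages with validated rat markers. Regress log counts on genotype, treatment, and their interaction. Exponentiating the interaction gives Q, the knockout LPS/PBS ratio divided by the wild-type ratio. Values above 1 suggest impaired exit.

Whatever you find, run LPS-unexposed macrophages through transwells with and without MCP-1, comparing genotypes separately in each condition.

Report altered migration if Q's confidence interval excludes 1 and the transwells agree. Report normal migration under these conditions only if both assays' intervals fit equivalence margins chosen beforehand. If they conflict, check viability and LPS-induced cytokines.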